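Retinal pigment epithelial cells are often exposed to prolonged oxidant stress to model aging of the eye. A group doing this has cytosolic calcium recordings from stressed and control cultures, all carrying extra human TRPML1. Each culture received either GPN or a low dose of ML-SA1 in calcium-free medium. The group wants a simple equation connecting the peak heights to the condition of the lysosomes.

GPN bypasses TRPML1, so its stressed/control ratio of baseline-subtracted peaks, G, approximates relative content. The corresponding ML-SA1 ratio, A, follows release rate when clearance is unchanged:

A ≈ n × p × d.

These factors are the fold changes in channel number, open probability and driving force. Equal overexpression cancels, giving n = 1. Sustained oxidation raises p, and the ensuing leak lowers d and G. Assuming that A follows G overlooks p: whenever p > 1/d, A exceeds one despite depletion. Calculate both ratios, and read G < 1 < A as suggesting tonically active channels.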